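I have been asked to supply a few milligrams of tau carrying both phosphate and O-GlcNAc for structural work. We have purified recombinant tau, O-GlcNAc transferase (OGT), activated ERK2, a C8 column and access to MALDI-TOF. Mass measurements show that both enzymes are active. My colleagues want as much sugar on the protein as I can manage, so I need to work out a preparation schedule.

I must enrich the glycosylated tau before it meets any kinase. OGT leaves many molecules poorly modified, and C8 can sort these while they are unphosphorylated. After phosphorylation I should expect no detectable enrichment, probably because the many phosphoforms hide the sugar's small retention shift.

Starting with ERK2 is tempting, since it boosts glycosylation about 1.4-fold, but I would be stuck with the crude occupancy. Finishing with ERK2 costs hardly any phosphate.

So I will incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at pH 7.6 and 31°C. After heating and centrifuging, I will collect narrow C8 fractions and divide each one's mass gain by 203 Da to count sugars. The poor fractions get dried, desalted, glycosylated again and refractionated. Only the combined rich fractions, once desalted, receive ERK2 and Mg-ATP for five hours at 37°C.

I should budget on keeping about a third of my tau. The net advantage over the reverse order is poorly quantified, so I will measure occupancy before promising a figure.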